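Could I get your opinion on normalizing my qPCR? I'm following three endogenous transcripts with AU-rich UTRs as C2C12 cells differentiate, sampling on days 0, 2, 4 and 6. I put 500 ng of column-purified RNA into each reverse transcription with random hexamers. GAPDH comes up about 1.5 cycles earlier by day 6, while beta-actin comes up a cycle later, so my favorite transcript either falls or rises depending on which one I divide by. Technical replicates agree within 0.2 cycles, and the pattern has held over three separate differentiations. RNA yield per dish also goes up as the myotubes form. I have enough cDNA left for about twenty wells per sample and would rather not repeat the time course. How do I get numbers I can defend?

Normalize to the geometric mean of two or three validated references using your remaining cDNA. GAPDH rising and beta-actin falling both fit myogenesis, so neither is suitable.

- Run four candidates, such as Tbp, Rplp0, Csnk2a2 and Ap3d1, in duplicate. That costs eight wells per sample. Check efficiencies on diluted, pooled cDNA first.
- Choose with geNorm or NormFinder, looking for raw Cq drift below about 0.5 cycles, then renormalize your existing target data.
- If none holds steady, report expression per input RNA, which is also a useful cross-check now.

Do statistics on delta Cq values, with the three differentiations as replicates. Describe the results as relative abundance and report RNA yields alongside, since a transcript can fall as a share of total RNA while rising per dish.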